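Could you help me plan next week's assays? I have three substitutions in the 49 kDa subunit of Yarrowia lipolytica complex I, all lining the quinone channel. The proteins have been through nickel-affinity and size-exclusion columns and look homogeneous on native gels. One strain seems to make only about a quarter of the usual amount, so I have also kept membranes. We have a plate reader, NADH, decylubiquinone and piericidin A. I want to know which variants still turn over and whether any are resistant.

Order deamino-NADH (dNADH) first, because your conclusions should rest on it. Your samples may contain NDH2, the yeast's alternative NADH dehydrogenase, despite both columns and the clean gels. With NADH, it can give an inactive variant a convincing, piericidin-resistant rate. It has essentially no activity with dNADH. Its abundance changes from one preparation to the next, and subtracting inhibited rates could remove the very resistance you are looking for.

1. Run each protein on SDS-PAGE. If you see an additional band around 60 kDa, mass spectrometry can tell you whether it is NDH2.
2. Make your assay buffer from 20 mM Tris-HCl at pH 7.5, 250 mM sucrose, 0.15% asolectin and 0.15% CHAPS, and hold it at 32 °C.
3. Give each variant and wild type four conditions: dNADH or NADH, each with or without 1 µM piericidin. Use 0.5 µg/mL enzyme and 200 µM decylubiquinone, and add the donor last at 200 µM.
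4. Follow A340 minus A380 and take the linear slope. Calculate µmol/min/mg as |ΔA/min| / (4.81 mM⁻¹ cm⁻¹ × well path length in cm × 0.0005 mg/mL).
5. Attribute piericidin-insensitive activity that is found only in NADH wells to probable NDH2 carryover.
6. Compare the dNADH wells with inhibited wild type. A variant at that level, unchanged by piericidin, is at background. This can be around 0.5 µmol/min/mg, but measure your own. If a variant remains well above it with inhibitor present, titrate piericidin to confirm resistance.
7. Determine content using 100 µM dNADH, 500 µM APAD⁺ and piericidin, with alamethicin for the membranes. Read A400 minus A450, using 3.16 mM⁻¹ cm⁻¹.

For your low-yield strain, list content and activity separately. Correct its membrane rate for content only if it clearly beats background, or you will merely multiply the background by four. If a variant proves inactive, seek spectroscopic or structural evidence before assigning the residue a catalytic role, since cluster N2 could be damaged.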